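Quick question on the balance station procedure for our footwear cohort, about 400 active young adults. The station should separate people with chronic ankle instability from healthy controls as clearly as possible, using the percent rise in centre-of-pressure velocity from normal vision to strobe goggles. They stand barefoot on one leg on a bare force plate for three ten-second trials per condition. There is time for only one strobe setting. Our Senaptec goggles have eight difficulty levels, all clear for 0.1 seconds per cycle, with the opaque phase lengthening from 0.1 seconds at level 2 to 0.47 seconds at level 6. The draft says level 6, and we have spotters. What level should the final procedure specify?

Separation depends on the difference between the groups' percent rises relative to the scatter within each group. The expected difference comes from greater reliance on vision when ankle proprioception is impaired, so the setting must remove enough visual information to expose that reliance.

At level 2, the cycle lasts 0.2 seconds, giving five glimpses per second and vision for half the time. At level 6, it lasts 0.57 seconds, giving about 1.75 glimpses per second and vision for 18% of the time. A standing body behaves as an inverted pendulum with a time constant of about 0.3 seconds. The clear phase is fixed at all eight levels, so the goggles cannot remove more vision without also flickering more slowly. Is the level number then really a dose? Longer gaps leave the body more time to drift unseen, but faster switching interrupts vision nearly three times as often and may be disruptive in itself. The pendulum timescale speaks only to the first effect, so it cannot rank the settings.

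The ranking is an empirical matter that these figures could not have supplied. On a firm surface, healthy adults tend to increase sway velocity by roughly half at either setting. People with ankle instability tend to rise further than that at the faster one, while looking much like controls at the slower. The evidence for this reversal is thin, practice effects may contribute, and its cause is unknown. A small comparison of both levels in both groups would help expose it.

The final procedure should specify level 2, with modest confidence, because level 6 risks barely separating the groups. Before the cohort starts, check the two levels in counterbalanced order in a pilot sample.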